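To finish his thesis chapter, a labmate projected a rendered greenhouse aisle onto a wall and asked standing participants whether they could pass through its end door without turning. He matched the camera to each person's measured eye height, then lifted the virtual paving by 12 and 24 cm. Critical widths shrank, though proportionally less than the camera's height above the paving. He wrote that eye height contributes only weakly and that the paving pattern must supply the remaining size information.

Texture could matter, but he has yet to establish how much the experienced eye height changed. Matching the camera to someone's body does not guarantee that they see their eye level at the vanishing point. When paving rises, perceived eye level can travel partway with it, and a modest change in width could then represent full scaling.

I recommend repeating the session with an adjustment task at the end. Keeping stance and projection identical, he should present the three aisles in random order with one door width, plus a blank field as a bias check. Participants position a horizontal line at eye level six times for each, with three high and three low starts.

He then measures h on the wall, from the current door base to each person's mean line, and calculates H = h × simulated door distance / wall distance. The chapter should give width/H beside the geometric ratio, with confidence intervals for within-person differences. Dividing the proportional change in width by that in each eye height tests scaling, with one meaning full scaling. Subjective scaling is not firmly established, and any remaining shortfall would justify investigating the paving pattern.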